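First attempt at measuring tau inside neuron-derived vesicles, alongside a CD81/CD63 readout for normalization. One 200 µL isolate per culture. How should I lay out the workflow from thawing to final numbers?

Split each isolate before adding detergent, because detergent changes the CD81/CD63 signal and internal tau needs protease treatment followed by lysis. Much of the tau in conditioned medium is free or surface-bound, so lysis alone won't show that it is inside. Rehearse on a spare pool first, as protected tau may need an ultrasensitive assay.

Thaw on ice, mix gently and use low-binding tubes, with no protease inhibitors yet. Take 20 µL for CD81/CD63, make three 50 µL tau aliquots, and keep 30 µL in reserve. Run CD81/CD63 that day, trying 1:20 and 1:100 on the pool, with a Triton-treated negative control. Don't substitute Tween-20, which can raise the signal, probably by making fragments that still carry both markers. If Triton leaves signal, sonicate a cooled, detergent-free aliquot of the pool for about 20 minutes and check that it reads near blank.

The first tau aliquot gets buffer only and gives total tau. The second gets proteinase K and gives protected tau. The third gets proteinase K plus 1% Triton X-100 and should read near blank. Start with 10 to 20 µg/mL enzyme for 30 minutes at 37 °C, then add 2 to 5 mM fresh PMSF to all three for ten minutes. Only then bring them all to 1% Triton and equal volume, and lyse for 30 minutes on ice with occasional vortexing.

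Dilute about fivefold and measure tau in duplicate, with calibrators in the same final buffer. Include unconditioned medium taken through the isolation. In the pilot, spike tau into a quenched digest and look for 80 to 120% recovery, since surviving protease destroys both released tau and assay antibodies. Choose mid-region antibodies if possible, because much secreted tau is truncated.

Correct for all dilutions, subtract the third aliquot from the second, and divide by the dilution-corrected CD81/CD63 concentration. Report both measurements as well as the ratio, since treatments can change tetraspanin levels, and count each culture as one replicate.

If protected tau is too low to quantify, start with more medium, or put most of each isolate into the protease-only condition and run the controls on a pool.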